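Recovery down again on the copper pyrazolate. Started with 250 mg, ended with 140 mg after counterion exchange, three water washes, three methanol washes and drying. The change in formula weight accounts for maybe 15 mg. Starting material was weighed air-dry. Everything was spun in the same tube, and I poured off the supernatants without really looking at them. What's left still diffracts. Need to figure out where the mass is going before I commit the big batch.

Most likely I'm pouring off fines. About 95 mg is unexplained, and seven decants losing only 7% each would cover it. Particles often settle worse as the salt washes out, so the later water washes are the main suspects. The fix is a harder, longer spin, say 10,000 g for 15 minutes if the tube allows, then pipetting off the liquid.

Next is the weighing basis. Air-dry powder could easily hold 10 to 20% solvent, which would be 25 to 50 mg that was never framework. Drying 20 mg of starting material exactly as I dried the product will give me the correction. Dissolution is less likely for a pyrazolate, but diffraction from the survivor doesn't rule it out.

Before the big batch, I'll run 50 mg of dried material in a tared tube, weigh the product in that tube so nothing is lost to scraping, and keep every supernatant separately. A laser pointer beam showing up in the liquid, or solid after standing overnight, means fines. Copper in the liquid after fine filtration, by ICP or a blue color with ammonia, points to dissolution, which calls for shorter, milder exchanges and fewer water washes.

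If the fines won't pellet, I'll collect and wash on a tared 0.2 µm membrane. Either way, no supernatant gets discarded until the mass balances.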